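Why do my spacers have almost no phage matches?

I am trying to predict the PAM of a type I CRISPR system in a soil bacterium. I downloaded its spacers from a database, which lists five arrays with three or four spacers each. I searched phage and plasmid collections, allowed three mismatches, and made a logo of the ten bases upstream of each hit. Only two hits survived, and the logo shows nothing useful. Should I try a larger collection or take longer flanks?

First compare your spacers with one another. In short arrays, the finder can call the repeat too short, probably because the outer copies are degenerate, and leave the remainder in every spacer. Each stray base adds about 0.75 mismatches, so six would usually defeat your filter. At the 5′ end, they also put the PAM inside the supposed protospacer, where longer flanks cannot reach it.

Group the arrays by repeat family and orient them using a characterized relative. Stack the distinct spacers flush left, then flush right, and calculate the frequency of the commonest base in each column. If several consecutive terminal columns are nearly invariant, move that block into the adjoining repeat, stopping where conservation collapses. Check that the rebuilt internal repeats agree. One conserved base is no reason to trim, and variable ends with full-length repeats need no change.

Then search again, excluding CRISPR arrays and counting mismatches over the whole spacer. Look for a motif directly against the protospacer's 5′ end, supported by several independent spacers, and treat it as provisional until an interference assay confirms it.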